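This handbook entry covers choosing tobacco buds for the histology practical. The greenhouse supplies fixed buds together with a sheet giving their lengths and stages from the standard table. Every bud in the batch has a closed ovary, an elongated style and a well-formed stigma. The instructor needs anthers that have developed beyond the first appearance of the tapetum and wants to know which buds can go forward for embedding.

1. Check the pistil description. Carpels mislead when they are still unfused, because that condition lasts from before the inner tapetum appears until roughly two days afterward under short days. These pistils already have styles and stigmas, so they are well beyond that interval.

2. Accept the listed stages. Tapetum formation begins before carpel closure, so every bud meets the requirement without separate anther scoring or age estimates.

3. Embed the batch as usual, labeling each block with its length and stage so that students can order their slides.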